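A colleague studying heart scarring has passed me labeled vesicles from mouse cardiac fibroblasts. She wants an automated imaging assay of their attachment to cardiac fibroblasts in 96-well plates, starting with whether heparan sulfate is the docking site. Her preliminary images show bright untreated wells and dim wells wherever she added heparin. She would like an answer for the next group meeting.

A rushed answer would call heparan sulfate the docking site when it might be keeping vesicles away. Heparin is more sulfated and can block binding either way. Fibroblast vesicles can bind about 2 to 2.5 times better once either surface loses its heparan sulfate, so her already bright wells worry me. I'll fix exposure using digested pilot wells and check linearity from a tenth of control to five times control.

For cells, I'll start heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C. Vesicles separately get half that overnight at room temperature, followed by size exclusion. Each arm needs a mock, proof of removal, and matched particle number and brightness.

After an hour's binding at 4°C, I'll wash, fix, measure fluorescence per nucleus, and take exp(mean(ln(treated/mock))) over independent runs. A value reliably above one favors a barrier, and one below favors docking. Other groups get differing answers, so I'll promise neither until I've tested these heart cells.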